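Antimycin A is used to find out what cells do when respiration is blocked. Yet one lot can stop heart-derived cells from dividing while others barely slow them. The reason is unknown, and a routine oxidative stress marker rises with all of them.

Similarly, medium from blood cells treated with the protein alpha-1-antitrypsin dampens an inflammatory signal with some commercial preparations but hardly at all with others, probably because a sulfur group differs in chemical state. In both cases, materials pass ordinary checks while differing in what matters.

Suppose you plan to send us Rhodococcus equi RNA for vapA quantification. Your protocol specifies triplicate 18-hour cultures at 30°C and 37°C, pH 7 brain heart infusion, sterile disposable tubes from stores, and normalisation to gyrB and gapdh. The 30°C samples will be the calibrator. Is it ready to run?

One item is defined only by a general description, which leaves its biological activity free to vary between deliveries. The tubes correspond to the drug or protein lot, and correct temperature and pH to the reassuring checks. An active lot would raise your calibrator and make temperature regulation look weak.

Some plastics do induce vapA at 30°C, by about seventyfold, and lots of one product differ. The mechanism is unknown, so we can't screen tubes chemically. Please amend the protocol to say "glass" for every growth vessel, including starters. Use 3 ml per loosely capped 16 mm tube at 200 rpm. Brief spins in plastic are fine. To grow in it, first test several tubes per lot against glass at 30°C, and keep only lots that agree within replicate variation.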